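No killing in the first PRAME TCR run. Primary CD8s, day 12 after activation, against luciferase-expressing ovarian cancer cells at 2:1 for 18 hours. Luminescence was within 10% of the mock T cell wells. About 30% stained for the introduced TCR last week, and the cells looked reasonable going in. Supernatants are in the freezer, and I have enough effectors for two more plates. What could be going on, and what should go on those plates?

My first suspect is poor target presentation.

1. The line may have too little PRAME or lack the restricting HLA. Check by qPCR and staining. IFN-γ pretreatment (100 U/mL, 48 hours) raises low HLA, but a missing allele needs transducing in.
2. The dose may be low, since your effective ratio was only 0.6:1.
3. TCR expression may have faded, or chains mispaired. Restain, ideally with multimer.

Run IFN-γ on the supernatants first, as a signal above mock suggests recognition with insufficient killing.

On plate one, compare untreated, IFN-γ-pretreated and peptide-pulsed targets (1 µM, one hour) at 10:1, 3:1 and 1:1. Include pulsed HLA-matched cells, mock effectors, targets alone and detergent lysis.

If only pulsed targets die, don't drop the TCR yet, since even a PRAME-positive line may present too little peptide for it. Use plate two for an unrelated, PRAME-high, HLA-matched line and, if possible, your ovarian line transfected with full-length PRAME. If nothing dies on plate one, make fresh effectors.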